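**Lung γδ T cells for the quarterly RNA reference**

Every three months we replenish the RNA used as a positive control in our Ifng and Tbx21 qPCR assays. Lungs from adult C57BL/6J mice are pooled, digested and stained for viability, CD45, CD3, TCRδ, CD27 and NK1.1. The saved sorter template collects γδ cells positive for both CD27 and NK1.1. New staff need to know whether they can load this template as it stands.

1. Confirm the strain on the animal record. NK1.1 misleads in FVB/n, where it favors CD27⁻, IL-17-biased cells and CD27 should be used alone. These mice are C57BL/6J, where it favors the IFNγ-biased subset, so the template applies unchanged.
2. Gate live CD45⁺ CD3⁺ TCRδ⁺ singlets and check both marker boundaries against fluorescence-minus-one controls, because background varies between runs.
3. Collect the CD27⁺ NK1.1⁺ cells as usual, since both markers enrich for the intended population here.
4. Check purity and lyse promptly to preserve the RNA.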